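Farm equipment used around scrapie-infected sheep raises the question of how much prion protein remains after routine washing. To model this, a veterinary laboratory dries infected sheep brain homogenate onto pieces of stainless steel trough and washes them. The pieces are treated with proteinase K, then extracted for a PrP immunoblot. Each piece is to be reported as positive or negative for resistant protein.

Report a piece as positive when its PrP outlasts a digestion that clears matching steel coated with uninfected brain. Do not require the customary 6–8 kDa decrease, since steel-bound PrP may merely fade in place and would then be missed. For a valid reading, both coatings must be readily detectable without enzyme, and digestion must eliminate PrP from uninfected homogenate while shifting it in infected homogenate. The unshifted pattern rests on narrow evidence from mouse prions, so run these controls first to learn whether sheep material on trough steel behaves similarly.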